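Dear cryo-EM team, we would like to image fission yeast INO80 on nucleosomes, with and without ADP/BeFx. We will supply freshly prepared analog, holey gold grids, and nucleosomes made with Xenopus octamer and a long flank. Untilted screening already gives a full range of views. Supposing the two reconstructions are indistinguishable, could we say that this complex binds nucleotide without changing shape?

Preferred orientation is what usually undermines such comparisons, but your range of views removes that concern.

We would hesitate because the complex and its binding partner have distant origins. An unfamiliar partner can mute an enzyme's response, probably by leaving it in an unactivated state.

Your frog octamer might do this to the fungal complex, making a mobile enzyme seem rigid. Budding yeast INO80 shows a nucleotide-dependent change on yeast nucleosomes that Xenopus ones conceal. Whether yours behaves likewise needs measuring.

Please count histone species among your variables. Prepare a small batch with all four fission yeast histones on the same DNA, and compare sliding under saturating, single-turnover conditions, slowed enough to follow. For the budding yeast enzyme, matching H2A, H2B and H3 suffices, but check any Xenopus H4 shortcut against your complete set. Then send matched nucleosomes for both imaging conditions, and until then confine any finding of no change to the Xenopus substrate.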